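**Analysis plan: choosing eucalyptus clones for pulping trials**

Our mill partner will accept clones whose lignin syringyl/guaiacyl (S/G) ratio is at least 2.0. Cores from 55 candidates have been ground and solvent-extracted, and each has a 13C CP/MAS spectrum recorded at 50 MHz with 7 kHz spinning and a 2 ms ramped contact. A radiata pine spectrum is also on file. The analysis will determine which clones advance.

Because acceptance depends on an absolute value, we will use constrained peak fitting. Subtracting scaled pine would order the clones tolerably but roughly halve their ratios, wrongly rejecting good candidates. The softwood shoulder at 153 ppm probably cancels genuine S signal.

The model will contain pseudo-Voigt peaks at 153 ppm (S), 148.5 and 146.5 ppm (G), and any overlapping neighbors. We will refine it on one representative spectrum, permitting shifts of about 0.1 ppm and small changes in width and shape. All candidates will then be fitted with only amplitudes varying, and the areas will give S/G = A(153) / [A(148.5) + A(146.5)].

We will perform seven complete runs, with starting Gaussian fractions from 90% to 10%. Clones averaging at least 2.0 will advance, and any whose runs straddle the cutoff will be flagged. The standard deviation will be reported as fitting sensitivity only.

This approach rests on poplar and has not performed uniformly between labs. Before finalizing selections, we will review residuals for the extreme clones and check several, including borderline ones, by semi-quantitative HSQC NMR.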